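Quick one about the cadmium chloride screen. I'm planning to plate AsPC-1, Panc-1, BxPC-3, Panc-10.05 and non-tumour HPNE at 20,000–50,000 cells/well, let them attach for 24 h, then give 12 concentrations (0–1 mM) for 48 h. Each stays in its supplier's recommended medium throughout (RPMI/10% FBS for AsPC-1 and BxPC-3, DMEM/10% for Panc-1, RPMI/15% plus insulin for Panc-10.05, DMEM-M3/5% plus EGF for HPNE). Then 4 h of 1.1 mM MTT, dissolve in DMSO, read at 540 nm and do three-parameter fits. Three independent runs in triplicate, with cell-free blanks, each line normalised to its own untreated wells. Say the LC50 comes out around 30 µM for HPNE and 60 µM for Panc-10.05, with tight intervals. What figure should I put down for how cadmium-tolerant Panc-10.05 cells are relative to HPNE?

Let's start with what an LC50 comparison assumes: the concentration we add stands in equally well for what each line experiences. That works for a freely dissolved compound, or for lines sharing one medium. Cadmium, however, binds albumin and thiols, and uptake depends largely on what remains unbound. Here Panc-10.05 has three times as much serum as HPNE.

Is that enough to matter? FBS contains roughly 350 µM albumin, so we have about 17 µM at 5% serum and 50 µM at 15%. With one or two strong cadmium sites per molecule, the extra binding capacity is tens of micromolar, and the gap we want to explain is only 30 µM. The sites won't all be filled, but serum could plausibly account for much or all of it.

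The base media differ too. RPMI has much more phosphate than DMEM, which can tie up cadmium, but less calcium to compete for uptake, so we can't calculate a clean correction. Blanks and untreated wells see none of this, and tight intervals only show that it repeats.

So we shouldn't put down a tolerance figure yet. We can report a twofold higher nominal LC50 in different media, but that probably overstates any advantage of Panc-10.05, which could be equally or even more sensitive. To get the cellular ratio, let's attach each line in its own medium, then wash and expose both at matched density in one medium with the same serum lot, percentage and supplements, checking that untreated cells stay healthy for the 48 hours.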